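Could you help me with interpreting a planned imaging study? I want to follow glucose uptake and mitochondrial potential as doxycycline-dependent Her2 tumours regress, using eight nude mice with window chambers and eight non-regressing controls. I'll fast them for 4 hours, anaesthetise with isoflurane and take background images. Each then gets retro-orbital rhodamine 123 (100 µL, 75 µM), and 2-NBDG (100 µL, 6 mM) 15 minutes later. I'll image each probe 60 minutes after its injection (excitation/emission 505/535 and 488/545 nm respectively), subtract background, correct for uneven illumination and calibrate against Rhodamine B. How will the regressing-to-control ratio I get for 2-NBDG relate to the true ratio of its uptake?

The ratio depends on whether your 488/545 nm channel sees only 2-NBDG. Rhodamine 123 absorbs well at 488 nm and emits strongly at 545 nm, and mitochondria will still retain it when you image 2-NBDG, 75 minutes after the first injection.

Could the dose difference make this negligible? You give 600 nmol of 2-NBDG and 7.5 nmol of rhodamine, an 80-fold excess. However, 2-NBDG is a weak fluorophore in water, and rhodamine is roughly tens to hundreds of times brighter per molecule. Their signals could easily be comparable. Your background images precede both injections, so subtraction won't remove the rhodamine, and neither will illumination correction or Rhodamine B calibration.

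Giving both groups the same dose doesn't cancel the error, because the extra signal is additive and varies with mitochondrial potential. For illustration, if true uptake falls to 0.5 of control while rhodamine is unchanged and supplies half the control signal, you would measure 0.75. Your 505/535 nm channel also detects 2-NBDG, so it cannot provide a clean correction.

Replace rhodamine 123 with a red-shifted probe such as TMRE, checking the separation in single-probe animals, or image the probes in separate sessions after confirming washout.

As planned, your ratio will be a weighted average of the true 2-NBDG ratio and the rhodamine ratio. It will be pulled towards 1 if rhodamine retention is unchanged, and a real fall could be hidden or reversed if retention rises during regression.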